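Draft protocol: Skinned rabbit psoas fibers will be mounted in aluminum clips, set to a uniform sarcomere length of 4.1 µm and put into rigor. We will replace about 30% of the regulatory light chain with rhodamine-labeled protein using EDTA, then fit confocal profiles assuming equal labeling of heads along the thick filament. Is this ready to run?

Comments: A protein diffusing into a structure can underlabel its most crowded parts. After rigor exchange at about 2.6 µm, light chain can be brightest near the filament center, outside overlap, probably because entry is easier there. Labs differ on this, so at that length you would check zonal densities and read structure from intensity-normalized orientation.

That bias needs some heads to lie among thin filaments. A 1.6 µm thick filament and two 1.1 µm thin filaments span only 3.8 µm, so your sarcomeres have no overlap. Go ahead.

1. Set the length while relaxed, then induce rigor.
2. Exchange and wash as drafted.
3. Fit the uniform model, convolved as usual with the microscope's blur.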